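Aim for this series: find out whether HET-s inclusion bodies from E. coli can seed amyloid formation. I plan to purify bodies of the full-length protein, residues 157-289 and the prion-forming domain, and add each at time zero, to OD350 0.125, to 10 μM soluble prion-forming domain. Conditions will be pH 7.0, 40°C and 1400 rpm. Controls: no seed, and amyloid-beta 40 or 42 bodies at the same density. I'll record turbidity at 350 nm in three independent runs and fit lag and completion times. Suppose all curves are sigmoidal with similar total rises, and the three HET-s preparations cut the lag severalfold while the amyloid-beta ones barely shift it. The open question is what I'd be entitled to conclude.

Let's ask what the light sees. Turbidity responds to particle amount and size, so amorphous clumps could raise it as well as fibrils. The added bodies also scatter, but that mainly gives us a starting offset.

Now suppose there were no seeding. If added particles simply provided surfaces or bacterial contaminants that promoted clumping, the amyloid-beta bodies should do much the same, yet they barely shift the lag. If the HET-s bodies merely stuck to each other, we would expect an extra rise on top of the soluble protein's usual transition. Instead we have one sigmoid of similar height, arriving earlier. An amorphous explanation would need a HET-s-specific pathway that mimics both the shape and amplitude, in a domain that readily forms amyloid at this pH. That is unlikely, although electron microscopy of the endpoints would confirm the product directly.

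So we can conclude that all three HET-s preparations seed aggregation of the prion-forming domain in a sequence-selective way, most reasonably by templating amyloid growth. That supports amyloid-like structure in at least some of their protein. It does not tell us how much, or establish infectivity, and equal turbidity does not give equal seed numbers for ranking the constructs.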